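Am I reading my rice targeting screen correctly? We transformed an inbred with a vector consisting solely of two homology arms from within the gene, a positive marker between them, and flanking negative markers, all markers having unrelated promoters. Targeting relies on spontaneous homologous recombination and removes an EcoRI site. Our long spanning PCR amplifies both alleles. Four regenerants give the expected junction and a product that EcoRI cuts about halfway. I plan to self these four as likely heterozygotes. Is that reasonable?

Yes, go ahead with those four.

That pattern deserves a lower rank in some nuclease experiments. There, a donor carrying the target's promoter can assemble the junction by itself and integrate elsewhere, while complete resistance to digestion probably identifies plants in which cutting was strong and early. You induced no break, so there is no nuclease activity for resistance to report. Spontaneous targeting is rare and should alter one allele while leaving the other intact. Your vector also lacks the promoter that would let it build the junction that way. Half digestion with the expected junction is just what you should be looking for.

Proceed with the normal confirmation.

1. Check against the full vector map that the outer junction primer binds only in the genome.
2. Make sure the parental amplicon cuts completely under the same conditions, so that the uncut portion in your candidates is meaningful.
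3. Self all four and sow about twelve seeds from each. A nonchimeric heterozygote gives at least one replacement homozygote with probability 1 − 0.75^n, where n is the number tested. Twelve gives 97%. Sow more if tillers from one plant disagree in genotype.
4. Run the junction PCR and a PCR specific to the original allele. Expect about a quarter of the seedlings to have the junction and lack the original allele.
5. Confirm by size or sequencing that the spanning product from those seedlings contains only the replacement. A junction inherited independently of the target would indicate an ectopic event, which can occur in any targeting experiment.
6. Verify both ends with a DNA blot and long-range PCR, since one good junction says nothing certain about the other.

There is no reason to hold these plants back while searching for a fully resistant regenerant.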